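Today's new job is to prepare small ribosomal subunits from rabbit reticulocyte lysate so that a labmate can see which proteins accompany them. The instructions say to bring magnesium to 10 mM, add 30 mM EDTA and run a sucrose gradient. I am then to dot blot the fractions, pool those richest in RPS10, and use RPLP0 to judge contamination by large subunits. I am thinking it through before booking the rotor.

Pooling on RPS10 could give me a tube with no small subunits in it. That much EDTA appears to strip practically all of this protein off human subunits, so its strongest signal lies among the soluble material at the top. RPLP0 is partly shed as well, which means a spot need not indicate large subunits. Rabbit ribosomes may differ, as the support comes only from qualitative work in one human cell line.

So RNA will decide the pool. I will run an untreated gradient in parallel, save everything from the loading zone down, and examine RNA from each fraction. I want the fractions rich in intact 18S and poor in 28S, probably higher in the tube than native 40S. The trace should also show that 80S ribosomes and polysomes are gone.

I will replace the dots with Westerns of all fractions plus input, so I can see whether light RPS10 is full length. My labmate also needs to know that proteins missing from this pool may have been bound before EDTA was added.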